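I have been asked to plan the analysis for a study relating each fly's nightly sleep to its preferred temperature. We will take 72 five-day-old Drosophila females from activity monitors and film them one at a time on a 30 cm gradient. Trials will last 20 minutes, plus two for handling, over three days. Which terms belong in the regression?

Before choosing terms, I should see what timetable produces these numbers. A fixed wait, repeated in series, turns a set of supposedly comparable measurements into a time course. If the quantity moves during that time, a subject's place in line becomes part of its score.

Here, 24 flies a day at 22 minutes each take almost nine hours. Preferred temperature climbs through the light period, so my last fly will tend to read warmer than my first, however they slept. In random order, that adds scatter and could bury a real correlation. I could fit clock time, but I would be correcting for a spread that we needn't create.

The long trial comes from assays of many flies together. Lone flies settle in roughly three minutes, and a single reading at that point is about as informative as one at twenty. I don't know why they are so quick, and the evidence comes from one laboratory, so I'll compare 3, 10 and 20 minutes with about a dozen flies each.

Unless that shows drift that matters, I'll drop the filming and read each fly's spot once at three minutes. All 24 then fit within the same two mid-afternoon hours each day, in random order, and I can regress preference on sleep with a term for day.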